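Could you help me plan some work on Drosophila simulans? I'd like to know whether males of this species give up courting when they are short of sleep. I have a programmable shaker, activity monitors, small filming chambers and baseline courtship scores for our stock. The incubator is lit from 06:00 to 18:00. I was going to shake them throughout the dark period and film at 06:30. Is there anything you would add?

I would change the hours first. In D. melanogaster, one dusk-to-dawn night barely affects morning courtship, so your design could make simulans look resistant when it isn't. Twelve hours ending four hours after dawn does reduce melanogaster courtship, and sixteen hours impairs it badly. That knowledge rests on a single strain, so check whether it transfers.

Pilot four windows at 15 seconds of shaking per minute: 18:00-06:00, 14:00-06:00, 22:00-10:00 and 18:00-10:00. Film for ten minutes, starting half an hour after each ends. Include rested males at both hours, because moving the window also moves the test.

If 18:00-10:00 suppresses courtship, repeat it beside 02:00-10:00 at 30 seconds per minute. Halving the window and doubling the rate preserves the total agitation and the stopping time while allowing more sleep. Much stronger courtship in that group supports sleep loss as the cause. Equally poor courtship leaves physical stress in play.

Use your monitors on parallel males to measure lost sleep and rebound against the same hours beforehand, and check walking in the films.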